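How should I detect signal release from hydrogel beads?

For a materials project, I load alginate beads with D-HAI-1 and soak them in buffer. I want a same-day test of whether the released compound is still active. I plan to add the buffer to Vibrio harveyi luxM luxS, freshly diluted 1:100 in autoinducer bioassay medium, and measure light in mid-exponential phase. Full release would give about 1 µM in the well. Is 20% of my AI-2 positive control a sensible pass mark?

Best answer: That cutoff could fail perfectly good beads. In such young cultures, even fresh HAI-1 may give only around 0.1% of the light from equimolar AI-2. The unoccupied receptors for the other signals go on phosphorylating the common relay and hold luminescence down.

Score your samples by how much they boost a little AI-2:

1. Prepare wells with no AI-2 and with 0.1–0.25 µM AI-2.
2. To each set, add loaded-bead buffer, empty-bead buffer, or empty-bead buffer plus fresh D-HAI-1 at 0.1 µM final.
3. Calculate R = (light − blank)/OD.
4. Look for R(sample + AI-2) reproducibly above R(sample) + R(AI-2) − R(empty-bead buffer).

Expect active material to roughly double the AI-2 light. The boost can already be saturated at 0.1 µM HAI-1, so it won't prove complete release.

Don't borrow a threshold from overnight assays. This strain still makes CAI-1, which accumulates late and may help HAI-1 switch the light on. That explanation is unproven and labs report mixed responses, so read your fresh standard both early and late before setting a pass mark.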